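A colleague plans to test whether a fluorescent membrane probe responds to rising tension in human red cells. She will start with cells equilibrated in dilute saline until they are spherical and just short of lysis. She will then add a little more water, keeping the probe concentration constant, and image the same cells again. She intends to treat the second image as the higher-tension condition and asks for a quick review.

The plan is sound. Equating swelling with tension is risky in cells such as neutrophil-like HL-60 mutants, which can double their volume without a detectable lasting change in tether force. Results for those cells vary by laboratory, so anyone using them should check force directly.

Her starting material settles the matter here. A red cell that is already spherical and close to bursting has used up its spare membrane. A sphere cannot hold more volume without gaining area, so further water entry must stretch the bilayer and raise its tension. She has no need to pull tethers to establish the direction of that change.

The ordinary precautions are enough. She should add water in very small steps, since the membrane tolerates only a few percent of area stretch, and keep temperature and imaging settings constant. An equal addition of the starting saline will control for mixing and repeated illumination. Cells that lose haemoglobin have ruptured and should be excluded. She should go ahead and treat the intact, further swollen cells as being under higher tension.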